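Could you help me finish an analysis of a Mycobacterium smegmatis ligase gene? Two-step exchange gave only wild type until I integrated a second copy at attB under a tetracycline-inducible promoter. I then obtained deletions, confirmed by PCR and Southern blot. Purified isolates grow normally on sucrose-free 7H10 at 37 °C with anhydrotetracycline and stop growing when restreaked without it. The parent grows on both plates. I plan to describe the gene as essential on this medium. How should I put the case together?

Go ahead and call the gene essential under those conditions, and lead with the plates with and without inducer.

That claim is unsafe when its only support is that deletions were recovered in a merodiploid. A viable mutant can be missed because it seldom forms, competes poorly or dies during counterselection, and one then tries exchanging the integrated copy for an empty vector. Your purified strains, however, stop growing when expression is withdrawn, with no sucrose or wild-type competitors present. You have already tested growth separately from recovery, so you need no further construct.

1. Tabulate the wild-type and deleted double crossovers from each background. If you include Fisher's exact test, describe it as a comparison of recovery.

2. Present the PCR and Southern blot with a map of both loci, so that readers can see that the regulated copy is the only intact one.

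3. Photograph your deletion isolates beside the parent on both media, after the same incubation. The parent shows that the inducer-free plates support growth, and the induced mutants show that expressing the gene is enough to restore it.

4. Record the medium, supplements, temperature, inducer concentration and incubation time. Mention any faint initial growth after withdrawal, since existing protein and carried-over inducer take time to dilute. Note any isolated escape colonies too, as mutations can disable regulation.

5. Freeze stocks from early cultures grown with inducer, which avoids selecting for such escapes.

6. State the conclusion with its scope: "The native gene could be deleted in the presence of an inducible copy, and the resulting strain required inducer for growth. The gene is therefore essential on 7H10 at 37 °C."

Keep the wording to a requirement for growth, because these plates do not distinguish arrested cells from dead ones.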